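A microbiologist would naturally assume that the colony with the widest halo on oil-misted agar has the strongest surfactant. But halos also reflect how far molecules travel. A strain with a modest halo can yield the most active extract, probably because its poorly soluble peptides stay close to home.

A structural biologist, likewise, might assume that a new protein chain which takes up little bulky label is packed inside the ribosome. Yet even sites outside the ribosome label to a different ceiling in each construct, possibly through shielding, so an extended chain can appear compact. In both cases, two things move one number, and only one gets the credit.

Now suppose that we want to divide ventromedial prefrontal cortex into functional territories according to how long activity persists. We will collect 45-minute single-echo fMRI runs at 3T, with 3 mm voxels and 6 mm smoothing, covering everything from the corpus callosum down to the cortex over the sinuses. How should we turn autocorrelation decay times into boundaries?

Notice that the things we are sorting differ in how well we can record them. If that difference feeds the score, sorting by score also sorts by recording quality. Here decay time is our halo or our labelling, and signal quality is our mobility or our ceiling. Neither analogy gives the direction, but in such scans poor signal can go with longer decay, probably because the noise near air cavities is slow. We could outline the dropout zone and name it a slow territory.

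Findings vary between laboratories, so begin by plotting decay time against temporal signal-to-noise ratio: each voxel's mean, taken before denoising, over its standard deviation through time. Regress that ratio out. Do this separately in a second dataset, ideally from another scanner, and correlate the residual maps. Draw only those boundaries that appear in both, and label them provisional, since anatomical artifacts can recur too.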